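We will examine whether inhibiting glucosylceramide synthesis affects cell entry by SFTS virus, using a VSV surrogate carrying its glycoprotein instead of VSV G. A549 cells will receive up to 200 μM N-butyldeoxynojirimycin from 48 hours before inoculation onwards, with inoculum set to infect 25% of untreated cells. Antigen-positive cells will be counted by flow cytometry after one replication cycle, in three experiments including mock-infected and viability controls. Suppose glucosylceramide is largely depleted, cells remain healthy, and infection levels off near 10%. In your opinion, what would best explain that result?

A fall from 25% to 10% is about a 60% reduction in infection, and healthy cells argue against toxicity. Because antigen detection requires the VSV core to replicate, the drug could in principle act after entry. For that to explain the result, it would have to suppress replication enough to make most infected cells score negative. This is unlikely, since VSV transcribes and replicates in the cytoplasm using its own polymerase, with no evident need for glucosylceramide, and makes abundant antigen. The drug can also inhibit ER glucosidases, but impaired folding of new glycoproteins would chiefly affect progeny virus, which a single-cycle count does not depend on. A parallel infection with VSV G-bearing virus would formally confirm specificity.

The plateau suggests partial dependence, with residual lipid or a less efficient route supporting the remaining infection. The assay does not distinguish attachment, uptake, trafficking and fusion.

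The best explanation is that efficient entry mediated by the SFTS virus glycoprotein depends on glucosylceramide or a glycosphingolipid made from it.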